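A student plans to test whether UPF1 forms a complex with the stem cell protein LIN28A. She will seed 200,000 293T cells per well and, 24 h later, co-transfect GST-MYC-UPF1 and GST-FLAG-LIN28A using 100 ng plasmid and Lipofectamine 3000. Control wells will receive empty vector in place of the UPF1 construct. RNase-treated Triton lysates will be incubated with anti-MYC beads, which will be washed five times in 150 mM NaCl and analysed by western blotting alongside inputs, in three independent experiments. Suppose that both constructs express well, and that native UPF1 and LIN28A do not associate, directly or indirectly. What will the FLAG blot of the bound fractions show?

Let's draw what is on the beads. Anti-MYC captures GST-MYC-UPF1, and we are told that UPF1 itself does not associate with LIN28A. But both constructs carry GST, which forms stable dimers. When the two fusions are made in the same cytoplasm, some will pair through their tags. Those mixed dimers need no RNA and will survive Triton and five washes in 150 mM NaCl. Even if each fusion mostly pairs with itself, a few percent in mixed dimers should be enough for a western blot when both express well.

Does our control cancel this? Empty vector removes UPF1, but it also removes the MYC-tagged GST that would capture the other fusion. It therefore tests only whether GST-FLAG-LIN28A sticks to the beads, and a clean lane would make the artefact look specific.

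We might also worry that overexpression in 293T cells forces UPF1 and LIN28A themselves together. That would require a weak contact to survive dilution and repeated washing, which is much less likely than the GST pairing already built in.

So we expect a reproducible FLAG band at the size of GST-FLAG-LIN28A, roughly 50 to 55 kDa, in the bound fraction with UPF1, and little or none with empty vector. It will be a false positive caused by GST dimerisation. She should remove GST from at least one partner, for example by using FLAG-LIN28A, and include GST-MYC alone as a control bait. With that change, the band should disappear.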